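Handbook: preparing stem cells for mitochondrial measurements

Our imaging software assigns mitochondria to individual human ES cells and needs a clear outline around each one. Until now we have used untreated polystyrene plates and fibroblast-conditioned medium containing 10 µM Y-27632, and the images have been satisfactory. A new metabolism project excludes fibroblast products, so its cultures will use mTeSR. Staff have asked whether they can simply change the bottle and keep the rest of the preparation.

1. Change the surface along with the medium, using poly-D-lysine for mTeSR cultures. This matters most. Our old preparation works because conditioned medium and Y-27632 together allow sparse cells to attach to untreated plastic and self-renew separately. In mTeSR they fail to attach there, probably for lack of fibroblast-derived attachment factors.

2. Do not substitute Matrigel automatically. It supports attachment, but even in conditioned medium colonies persist on it at 10 µM inhibitor, with junctions loosening at 20 µM.

3. Dissociate with trypsin-EDTA and plate about 10,000 cells/cm². Low density is especially useful on poly-D-lysine, where cells cluster more readily.

4. Include 10 µM Y-27632 in every feed. Besides aiding survival, it blocks the ROCK activity that sustains myosin II-dependent junctions, and so helps keep outlines separate.

5. Image the plate surface on days 2–3, when cells should be compact with large nuclei. Passage every 3–4 days to stay ahead of clustering. Allow about a day and a half per doubling, slightly longer than before.

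6. Validate separation by staining for Oct3/4 and E-cadherin. Divide the number of Oct3/4-positive cells showing linear E-cadherin at shared borders by the total number of Oct3/4-positive cells. Assess about 50–100 cells in five or more areas, in three independent experiments, and adjust dose and density against colony controls. Location is the useful readout because the amount of E-cadherin need not fall.

7. Confirm that the cells retain Oct3/4 and Nanog, can produce all three germ layers and rebuild colonies on Matrigel after drug withdrawal. A scattered appearance alone does not establish differentiation.

8. Pilot each line and check its karyotype. The underlying observations come from one laboratory, which described attachment only qualitatively and reported no karyotypes. Test afresh before using induced pluripotent cells, ultra-low-attachment coatings, shaking, dense seeding or short drug exposure.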